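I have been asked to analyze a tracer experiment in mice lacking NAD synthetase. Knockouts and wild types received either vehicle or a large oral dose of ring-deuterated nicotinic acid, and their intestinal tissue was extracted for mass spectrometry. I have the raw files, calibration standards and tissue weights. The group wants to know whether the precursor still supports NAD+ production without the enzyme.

A quick tally of labeled NAD+ could declare the precursor useless even if it had greatly enlarged the pool. Nicotinic acid can become nicotinic acid riboside (NAR), and BST1 can replace that riboside's labeled base with endogenous nicotinamide. The resulting nicotinamide riboside (NR) becomes NAD+ without synthetase and without label.

So I need absolute amounts. I will quantify NAD+ M+0 through M+4 per milligram of tissue, correcting for natural abundance. Within each genotype, I will calculate Δ = mean(dosed) − mean(vehicle), with confidence intervals, for unlabeled, labeled and total NAD+. Δtotal tells me whether the dose expanded the pool.

Only then will I ask about the route. A mostly labeled gain means the ring was retained, as I expect in wild types. A gain almost entirely in M+0, accompanied by more labeled NAR and unlabeled NR, supports base exchange. Without those riboside changes, I cannot exclude slower NAD+ consumption.

Evidence for this bypass in animals is limited. Before naming BST1 as the cause, I would need to see the rise vanish when it too is deleted.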